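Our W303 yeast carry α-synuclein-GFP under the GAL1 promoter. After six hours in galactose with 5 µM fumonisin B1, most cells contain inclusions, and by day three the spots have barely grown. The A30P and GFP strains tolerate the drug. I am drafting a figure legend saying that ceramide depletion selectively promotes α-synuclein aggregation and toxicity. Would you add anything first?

Add a strain whose GFP ends in Ras2's last nine residues, using the same vector and promoter. Fumonisin can make this innocuous plasma membrane protein punctate and severely toxic. A30P and soluble GFP barely burden membrane trafficking, so their health cannot establish selectivity.

Without drug, verify peripheral localization, normal growth and abundance comparable to α-synuclein's. Then repeat both assays, comparing inclusions and each strain's ratio of treated to untreated growth. Keep "selectively" only for an effect that exceeds the anchored strain's. Otherwise, your legend should describe a general defect affecting membrane-targeted proteins.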